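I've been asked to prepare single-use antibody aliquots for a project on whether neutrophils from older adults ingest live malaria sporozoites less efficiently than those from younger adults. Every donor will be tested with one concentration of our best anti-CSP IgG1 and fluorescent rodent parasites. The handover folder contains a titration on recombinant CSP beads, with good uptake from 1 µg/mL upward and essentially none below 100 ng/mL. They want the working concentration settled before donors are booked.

The age comparison needs a dose at which uptake can still rise or fall, and I can't read that off the beads. An antibody this potent may work well on live sporozoites at a few ng/mL, where beads show nothing. Microgram doses could mask donor differences and mix direct killing into the readout.

So I'll titrate before aliquoting, using 125, 25, 5, 1, 0.2 and 0.04 ng/mL plus a well without antibody. I'll incubate 10,000 sporozoites with antibody for 25 minutes at 37°C, add 10,000 neutrophils, spin them together and incubate for another 25 minutes.

Antibody can run short down there. Molecules per parasite are roughly 4 × 10⁶ × ng/mL × µL ÷ parasite count, so 1 ng/mL in 50 µL supplies about 20,000. Volume, count and parasite source must stay the same for everyone.

This range is an extrapolation from little evidence. If everything is high, I'll dilute further, and if the top is still climbing, I'll extend upward and check viability. Once a finer series locates the midpoint, I'll aliquot for that dose.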